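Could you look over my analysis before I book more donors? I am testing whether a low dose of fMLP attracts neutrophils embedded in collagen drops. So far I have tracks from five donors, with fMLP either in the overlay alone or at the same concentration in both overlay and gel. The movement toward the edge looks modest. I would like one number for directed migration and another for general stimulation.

The usual first move is to subtract one of your conditions from the other, but that could erase much of a modest response. Matching the fMLP you add does not guarantee matching free concentrations. Collagen might adsorb some, leaving a shallow gradient that still draws cells outward. If your response were 1 µm/min, subtracting a drift of 0.5 would halve it.

For each new donor, add drops with no fMLP and drops with fMLP in the gel alone. Calculate outward velocity, v, as the mean change in distance from the drop center per minute, using the same frame interval and time window throughout.

Your directional number is v(overlay alone) − v(no fMLP), with a confidence interval across donors. Check that v is near zero without fMLP and negative with fMLP in the gel alone. Your stimulation number is mean speed with fMLP in both compartments minus mean speed without it.

The drift has been seen in only one droplet system, and adsorption is unproven, so report v for your matched drops separately.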